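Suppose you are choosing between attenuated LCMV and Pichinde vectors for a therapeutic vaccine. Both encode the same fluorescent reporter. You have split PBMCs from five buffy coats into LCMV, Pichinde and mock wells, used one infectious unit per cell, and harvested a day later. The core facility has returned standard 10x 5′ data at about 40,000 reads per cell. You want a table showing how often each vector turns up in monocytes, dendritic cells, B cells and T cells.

The first instinct is to remake the libraries with custom primers, reasoning that oligo-dT needs a poly(A) tail and arenaviruses have none. To see why this is unnecessary, follow a molecule through to the count matrix.

First, it must become barcoded cDNA. The unmodified kit readily achieves this for both vectors. Internal priming may be responsible, although the mechanism is unsettled.

Second, it must be sequenced. Your depth exceeds the working target of 30,000 reads per cell.

Third, it must align to an annotated gene. With a human reference, this is the step that fails, so it is the one to repair. Append each vector's NP, GP, L and Z coding sequences, plus the reporter once, and realign every sample.

Each table entry then follows for a given donor, vector and cell type:

Positive fraction = cells with at least one vector UMI / all cells of that type.

Monocytes should come out near a third, and lymphocytes around one percent or less. Verify that mocks are negative, and require more UMIs if empty droplets or exposed lymphocytes carry appreciable background. Because capture efficiency is unknown, some infected cells may still score zero.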